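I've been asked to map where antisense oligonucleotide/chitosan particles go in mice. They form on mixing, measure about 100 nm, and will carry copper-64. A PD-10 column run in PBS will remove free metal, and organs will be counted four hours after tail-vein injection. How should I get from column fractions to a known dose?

These particles depend on charge, and my cleanup changes their surroundings after they've been sized. Salt weakens repulsion, and a packed bed offers plenty of surface, so a purification could itself make such things clump. Here that means PBS and resin. Clumps could stick in lung capillaries, and I'd report a lung preference that single particles don't have.

PD-10 desalting can produce micron-scale aggregates from siRNA/polycation particles, and filtration restores their size with about 80% recovery. For chitosan that's only a suspicion, so I'll rehearse with nonradioactive copper. I'll measure size after labeling, after desalting, and after passing the pool through a sterile 0.22 µm PVDF filter. I want one population, a polydispersity index below about 0.3, retained cargo and usable recovery. If I get those, I'll filter the real pool, assay the filtrate, and calculate injection volumes from that concentration.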